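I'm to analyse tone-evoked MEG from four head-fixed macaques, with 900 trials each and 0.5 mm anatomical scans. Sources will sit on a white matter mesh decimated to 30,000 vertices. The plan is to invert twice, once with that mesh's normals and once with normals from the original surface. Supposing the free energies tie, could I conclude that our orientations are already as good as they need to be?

My two models are a rough and a fine version of one assumption, that current runs perpendicular to a single boundary. If polishing an assumption moves it less than the instrument can resolve, I'll get a tie whether the assumption is good or bad. So I could end up approving two sets of orientations that share a large error.

In human MEG, restoring white-surface normals brings no gain, probably because it turns them only about 10°, while simulations put the detectable error near 15°. What does help is using link vectors, which join each white vertex to its pial partner and lie about 25° from the normals. That evidence is thin, and for a smaller, differently folded brain it gives me only a suspicion.

I'll therefore add link vectors as a third model, keeping identical vertices in both surfaces during decimation. Before inverting, I'll measure the mean angles between candidates. Then I'll simulate patches at our signal-to-noise ratio, rotating the orientations in 7° steps until free energy falls 3 below the true model's. If the restored normals move less than that angle, their tie says little. The comparison to report will be whether link vectors beat the decimated normals by more than 3 in each animal.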